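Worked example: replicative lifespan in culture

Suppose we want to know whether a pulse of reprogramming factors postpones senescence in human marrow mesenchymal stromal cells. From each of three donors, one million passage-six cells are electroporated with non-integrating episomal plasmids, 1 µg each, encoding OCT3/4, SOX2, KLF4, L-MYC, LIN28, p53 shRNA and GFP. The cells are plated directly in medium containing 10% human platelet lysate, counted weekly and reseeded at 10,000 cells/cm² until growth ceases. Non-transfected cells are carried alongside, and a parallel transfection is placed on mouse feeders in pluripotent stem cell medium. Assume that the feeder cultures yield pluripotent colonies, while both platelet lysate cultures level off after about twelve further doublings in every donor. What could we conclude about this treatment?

If I concluded that the pulse did nothing and turned out to be wrong, where would the mistake lie? I would look first at delivery. The feeder colonies show that the plasmids work, but a few successful cells in a million can produce colonies. Without selection or a GFP count, most of the platelet lysate culture could be untransfected. Could those cells hide a benefit?

Early on they could, but these cultures are followed until growth ceases, which itself selects for longer-lived cells. As a rough calculation, if 10% of cells gained five doublings, the final yield would rise fourfold, adding two doublings to the curve. If only 1% gained ten, it would rise about elevenfold. Cells that kept dividing would take over as their neighbours arrested. To stay hidden, the benefit must be small or rare, such as 10% of cells gaining two doublings, which adds only about 0.4 overall.

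Could I have discarded the responders during passaging? Reseeding a typical flask carries forward a few hundred thousand cells, so even a 0.1% subpopulation is represented by hundreds. They would have to be exceptionally rare or badly disadvantaged to disappear in all three donors. Electroporation usually reaches a much larger share of surviving stromal cells, so I think a substantial hidden extension is unlikely.

I would conclude that this pulse, as delivered, did not appreciably postpone replicative senescence in passage-six cells grown in platelet lysate, even though the same plasmids can induce pluripotency under supportive conditions. That leaves room for a slight benefit in a minority of cells, or a different outcome with longer expression or another medium, but the negative result for this treatment stands.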